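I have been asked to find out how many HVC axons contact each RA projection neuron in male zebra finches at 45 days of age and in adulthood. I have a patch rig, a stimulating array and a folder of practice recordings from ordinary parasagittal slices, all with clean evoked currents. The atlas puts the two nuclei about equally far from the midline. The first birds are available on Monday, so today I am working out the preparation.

An evoked current contains only the inputs whose axons run unbroken from my electrode to the cell. The atlas tells me where those axons start and end, but they need not stay in one parasagittal plane along the way. My practice recordings could look clean while missing many inputs, so the cut is my most important decision.

I will make a 26° ramp for the vibratome, split the brain at the midline and glue each hemisphere on with its dorsal side down. I take that to mean medial face on the slope and dorsal edge downhill. I will cut at 300 µm and keep the slice with the most RA, over 600 µm across, and the most incoming fibers.

The support for this angle is only an unquantified observation. In pilot birds, I will therefore cut one hemisphere flat and the other on the ramp. Larger maximal currents with similar single-fiber currents will tell me that more axons survived. If I see no gain, I will check the tilt direction and try nearby angles. Then I will fix the geometry for both ages, since uneven axon loss could pass for pruning.

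I will place the array on the tract about 1 mm dorsal to RA, pick the most effective electrode pair and hold cells at −70 mV with fast inhibition blocked. Single-fiber amplitudes will come from successful trials at intensities giving 25–75% failures. I will call a response maximal only when tripling the stimulus adds nothing.

Each cell's count will be its maximal current divided by the mean single-fiber current for its age. As a cross-check, I will average the within-cell ratios of single-fiber to maximal current and take the inverse. I must report these counts as lower bounds that assume linear summation.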